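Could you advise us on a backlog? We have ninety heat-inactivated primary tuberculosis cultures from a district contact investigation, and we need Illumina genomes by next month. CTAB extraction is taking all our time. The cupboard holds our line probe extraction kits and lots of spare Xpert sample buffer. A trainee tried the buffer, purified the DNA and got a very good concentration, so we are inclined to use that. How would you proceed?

Drop the Xpert buffer, because its extracts fail library preparation even when yield is high. Pilot your line probe kit, GenoLyse, instead. Although its alkali might seem to rule out tagmentation, it can match CTAB after purification. Extend the 95°C lysis to ten minutes, clarify, precipitate with sodium acetate and ethanol, and clean with an equal volume of AMPure XP beads before Illumina DNA Prep. Screen with a roughly 600 bp mycobacterial PCR, then judge libraries, mapping and depth. Evidence is limited, so first compare several cultures, including weak ones, against CTAB.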